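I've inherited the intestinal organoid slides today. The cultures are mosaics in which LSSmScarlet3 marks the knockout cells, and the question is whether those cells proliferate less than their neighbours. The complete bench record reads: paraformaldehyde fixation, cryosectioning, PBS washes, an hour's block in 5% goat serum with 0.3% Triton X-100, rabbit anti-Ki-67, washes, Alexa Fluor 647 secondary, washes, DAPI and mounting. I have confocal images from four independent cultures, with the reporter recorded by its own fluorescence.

Since I'll assign genotype by colour, I need to know whether the staining could have turned red cells dark. With LSSmScarlet variants, the step I watch for is the peroxidase block in HRP or tyramide protocols. A quarter of an hour in just 0.3% hydrogen peroxide at room temperature can wipe out their fluorescence, despite their stability in other respects. That would put knockout cells into my unlabelled group.

These slides were stained with a dye-conjugated secondary, though. The block was serum, the 0.3% refers to detergent, and no step contains peroxide. There is no reason to restain them or add an antibody against the reporter, so I'll use the images as they are.

I'll segment nuclei on DAPI, subtract background, and classify cells as red or unlabelled with the Ki-67 channel hidden. Then I'll apply one Ki-67 threshold to both groups and divide positive nuclei by total nuclei in each. That gives one pair of fractions per culture, and I'll report the mean paired difference with its confidence interval.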